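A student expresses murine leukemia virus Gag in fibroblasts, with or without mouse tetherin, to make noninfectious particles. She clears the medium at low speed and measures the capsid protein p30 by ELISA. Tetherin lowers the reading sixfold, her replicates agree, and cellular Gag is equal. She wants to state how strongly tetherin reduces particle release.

**1. Most people would divide the readings and report sixfold fewer particles. Why might that mislead?**

The ELISA also detects p30 outside particles. Tetherin need not retain this free antigen, so it may supply most of the restricted signal. Good replicates and equal Gag cannot exclude that.

**2. What can she claim now?**

Supernatant p30 fell sixfold, which is a probable lower bound on the particle effect. With HIV-1 p24, five- to eightfold in medium can mean roughly twenty- to fortyfold in pellets. Findings vary among laboratories, so she must test her own system instead of borrowing those numbers.

**3. How should she test it?**

She should save some of each cleared medium and spin equal volumes at 23,000 g for three hours. Pellet and supernatant amounts should add up to the input, since a lost pellet exaggerates restriction. She then divides control pellet p30 by tetherin pellet p30, accounting for cellular Gag, and confirms by immunoblotting serial dilutions. Her original ratio stands if a similar share of antigen pellets in both conditions.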